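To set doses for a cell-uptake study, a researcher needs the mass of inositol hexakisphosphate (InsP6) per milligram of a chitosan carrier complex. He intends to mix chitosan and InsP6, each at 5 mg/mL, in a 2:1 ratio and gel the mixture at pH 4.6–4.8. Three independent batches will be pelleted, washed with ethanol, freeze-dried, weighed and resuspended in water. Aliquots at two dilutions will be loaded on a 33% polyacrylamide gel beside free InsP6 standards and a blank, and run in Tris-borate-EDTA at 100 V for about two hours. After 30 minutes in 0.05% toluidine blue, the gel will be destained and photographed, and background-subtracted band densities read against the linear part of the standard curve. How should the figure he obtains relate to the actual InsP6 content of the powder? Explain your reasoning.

The standards are free InsP6, whereas the sample is loaded as a complex with chitosan. The comparison works only if the InsP6 leaves its carrier during the run. If much of it stayed bound in the well, the band would seriously understate the content.

Whether that happens depends on what holds the complex together. The attraction is electrostatic, between phosphate groups and protonated chitosan amines, whose pKa is about 6.5. At pH 4.6–4.8 nearly all the amines are charged, which is why the mixture gels. Tris-borate-EDTA is at about pH 8.3, where only roughly 1–2% would be charged in free chitosan. A bound polyanion helps nearby amines keep their protons, but the running buffer is in vast excess, and the field continually removes any InsP6 that dissociates, preventing it from rebinding. Small, hydrated particles should therefore release their cargo early in a two-hour run.

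The neutral, insoluble chitosan stays at the well, while the InsP6 enters the gel as the same molecule as the standard. It should migrate to the same position and bind toluidine blue in the same way, with no carrier present in the band to interfere. Reading within the linear range and subtracting background then gives a valid calibration. The two dilutions check proportionality, and the three batches show how much the preparation varies.

His figure should thus be a reasonable estimate of the actual InsP6 content, with ordinary densitometry and pipetting uncertainty of roughly 10–20%. He should mix the suspension well before sampling, divide the InsP6 mass in each band by the mass of powder loaded in that lane, and use the resulting micrograms per milligram to set his doses.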